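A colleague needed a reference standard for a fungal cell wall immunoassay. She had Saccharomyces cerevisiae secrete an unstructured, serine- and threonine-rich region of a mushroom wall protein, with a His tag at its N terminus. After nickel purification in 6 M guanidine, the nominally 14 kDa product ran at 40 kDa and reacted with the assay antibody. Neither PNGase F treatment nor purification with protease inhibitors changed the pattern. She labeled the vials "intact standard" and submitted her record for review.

Hold the vials until the major bands, particularly the one at 40 kDa, have been Edman sequenced and there is evidence for the C terminus too. Baker's yeast can both cleave and O-mannosylate secreted proteins, and the sugars can carry a mere fragment far above the position expected for the complete chain.

None of her checks excludes this. PNGase F leaves O-glycans attached, and inhibitors cannot reverse cuts made during culture. Recovery in guanidine does not demonstrate a tag, because untagged fragments can copurify. Native histidine clusters are the likely, though unproven, reason. She should look for them in her construct, as their absence would make tag loss less likely.

Alongside sequencing, she should probe with anti-His, ideally comparing a version tagged at the opposite end. A signal from only the C-terminally tagged version would suggest N-terminal loss. Periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only control, will test for sugars, but the digested band should not be used to estimate length.

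For now, the label should give apparent mass and antibody reactivity and note possible truncation.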